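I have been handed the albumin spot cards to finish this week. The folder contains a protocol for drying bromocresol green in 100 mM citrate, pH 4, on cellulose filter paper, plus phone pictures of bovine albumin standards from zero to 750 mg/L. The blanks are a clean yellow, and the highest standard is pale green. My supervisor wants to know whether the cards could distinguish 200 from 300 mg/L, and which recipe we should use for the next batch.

I need a steep calibration, and a yellow blank doesn't guarantee one. That pH looks borrowed from solution chemistry; on paper, one unit higher could double or triple the slope. So much citrate could also bend the curve. I'll start with 2.5 mM dye in 10 mM citrate at pH 5, run triplicate standards at pH 4, 5 and 6 together, and measure red intensity after 15 minutes. I'll choose on slope, linearity and detection limit, then vary citrate strength. The expected gain is thinly documented, so I'll measure it before promising anything.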